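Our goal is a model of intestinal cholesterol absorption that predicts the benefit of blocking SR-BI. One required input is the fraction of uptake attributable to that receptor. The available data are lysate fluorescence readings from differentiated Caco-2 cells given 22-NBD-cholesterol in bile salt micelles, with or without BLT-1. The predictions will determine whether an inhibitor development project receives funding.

Model fitting will wait for tracer validation. The existing readings could set the receptor term to zero regardless of sample size, since NBD signal is expected to match vehicle under conditions where BLT-1 blocks over 60% of 21-methylpyrenyl-cholesterol uptake.

First, we will measure three-hour uptake of both probes at 5 µM, using lipid mixtures with 2 and 5 mM taurocholate. A steep increase will identify a carrier-dependent tracer.

Second, both will be piloted against 10 µM BLT-1 in the 5 mM mixture. The responsive tracer's effect and variance will determine replication.

Third, that tracer will supply f = 1 − (uptake with BLT-1 / uptake with vehicle). We will check this inhibitor-sensitive fraction by SR-BI knockdown before entering it as the receptor term, because the supporting evidence is narrow and other laboratories' findings are inconsistent.

NBD uptake will inform the passive term only after testing with carriers, ezetimibe and SR-BI or NPC1L1 knockdown. It can decline in Caco-2 cells at high ezetimibe doses and in mouse macrophages lacking SR-BI. An NBD null alone will not count against funding.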